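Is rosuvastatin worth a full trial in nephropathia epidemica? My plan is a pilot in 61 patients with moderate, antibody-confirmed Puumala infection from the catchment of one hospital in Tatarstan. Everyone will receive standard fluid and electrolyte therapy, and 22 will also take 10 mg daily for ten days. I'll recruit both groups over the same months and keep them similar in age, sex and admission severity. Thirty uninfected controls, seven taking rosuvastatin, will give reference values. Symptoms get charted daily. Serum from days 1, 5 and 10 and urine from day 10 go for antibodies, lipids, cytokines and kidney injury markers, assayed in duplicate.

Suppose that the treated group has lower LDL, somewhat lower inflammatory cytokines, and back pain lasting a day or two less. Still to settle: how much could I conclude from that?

The obvious reading is that rosuvastatin is doing its usual job on LDL and may also be damping inflammation and shortening symptoms. The LDL fall is expected and mainly shows that the drug was taken and active. The cytokines and back pain are the findings that suggest benefit.

Could different virus strains explain them? The strains would have to differ appreciably in virulence and be unevenly distributed between the groups. These patients come from one catchment over the same months, so both groups are sampling the same local vole-borne viruses, and nothing links strain to treatment. Similar admission severity further limits any imbalance. Strain differences are too unlikely an explanation to warrant sequencing.

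The strength of the conclusion is set by the pilot's size and design. With 22 treated and 39 untreated patients, estimates will be imprecise, and some of the many markers may differ by chance. I have not specified randomisation or a placebo, so patient selection and expectation could contribute, particularly to a day or two of reported pain. The uninfected controls provide reference values but cannot establish efficacy.

The modest reading holds: I would have a plausible, preliminary signal of less inflammation and quicker symptom relief, without having established clinical benefit or kidney protection. Provided that the kidney markers and tolerability are reassuring, that is a reasonable basis for a randomised, blinded trial with a prespecified clinical endpoint.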